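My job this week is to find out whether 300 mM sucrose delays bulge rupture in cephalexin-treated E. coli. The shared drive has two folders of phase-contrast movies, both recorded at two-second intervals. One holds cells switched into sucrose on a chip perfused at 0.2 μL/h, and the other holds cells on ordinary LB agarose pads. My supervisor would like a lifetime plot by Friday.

These folders differ in flow as well as sugar. Even this trickle can detach a bulge, halting the growth that would have burst it. I will therefore book the chip for a sucrose-free switch at the same rate and cephalexin dose, and plot sucrose against that.

My spreadsheet needs detachment as its own competing outcome, marked by a visible gap or independent motion. I will show how often it happens and plot lifetimes with and without those bulges. It may not explain every delay, so I will inspect radius traces for flattening after separation.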